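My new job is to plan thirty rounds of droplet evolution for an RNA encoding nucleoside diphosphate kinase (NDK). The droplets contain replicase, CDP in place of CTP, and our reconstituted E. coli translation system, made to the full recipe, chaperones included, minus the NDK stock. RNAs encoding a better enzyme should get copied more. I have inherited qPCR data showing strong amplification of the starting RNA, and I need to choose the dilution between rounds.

Before choosing a dilution, I need to know whose enzyme made that CTP. A 0.1% impurity in a micromolar component gives nanomolar host NDK, which could let useless RNAs replicate too.

My biggest move is to drop trigger factor. Translation works without this chaperone, and it can stay rich in NDK activity after purification that cleans other proteins. If my enzyme needs it, I'll accept only a batch shown to be clean.

I'll test each component before and after cleaning, at twice its working concentration, with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. My buffer will be 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. I'll read ATP fluorometrically, including a control without CTP because myokinase makes ATP from ADP alone.

The remaining tagged proteins get two successive affinity columns, starting with high salt and nonionic detergent washes that I'll adjust by assay.

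For ribosomes, my base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I'll dilute them twentyfold in this plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in base buffer with 30 mM KCl. After repeating that wash, I'll do three tenfold dilutions in the low-salt buffer, concentrating each time on a 30 kDa filter.

Then I'll assay the assembled mix against a blank and 1.6 and 16 nM NDK, and confirm that replication responds to NDK mRNA. I'll also check yield, which may fall too low for gels, so I'll save some old mix for expression checks.

This procedure rests on one laboratory's preparations and leaves open whether creatine kinase and myokinase must go. I'll measure background CTP formation with and without each. Only then will I remeasure amplification and set the dilution.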